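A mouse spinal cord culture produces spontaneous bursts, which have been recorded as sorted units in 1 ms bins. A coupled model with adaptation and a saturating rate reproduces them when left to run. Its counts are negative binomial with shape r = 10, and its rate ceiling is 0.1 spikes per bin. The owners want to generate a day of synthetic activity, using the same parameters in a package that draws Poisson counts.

Each bin's spikes set later rates, so a change of sampler can alter the dynamics. To see how much, start from how a count is made.

A negative-binomial count is a Poisson draw with mean gλ, where g is gamma distributed with mean 1 and variance 1/r. The law of total variance gives λ + λ²/r, or 1 + λ/r times the Poisson variance. Averaging exp(−gλ) over g gives the chance of an empty bin, (1 + λ/r)^(−r).

When λ climbs well above r during bursts, this chance far exceeds the Poisson value, exp(−λ). Strings of empty bins then appear to bring down the saturated state, and removing them at fixed parameters leaves bursts frequent but longer.

Here, however, the ceiling holds λ/r at or below 0.1/10 = 0.01. The variance exceeds Poisson by at most 1%, and at the ceiling both formulas give about 90.5% empty bins. There is practically no extra noise to lose.

Use the Poisson package with the existing parameters and bin width, and make the routine check of burst durations and intervals against the recording.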